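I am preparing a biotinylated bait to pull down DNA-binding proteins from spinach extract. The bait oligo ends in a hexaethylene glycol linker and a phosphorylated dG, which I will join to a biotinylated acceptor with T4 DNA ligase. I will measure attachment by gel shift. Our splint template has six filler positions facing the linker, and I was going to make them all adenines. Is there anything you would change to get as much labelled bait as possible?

Yes, shorten the filler to two thymidines. Two bases span about 19 Å, which is also the typical reach of your linker. Six stacked adenines span nearer 29 Å and probably keep the dG away from the junction, so expect very little bait even overnight. If all six positions must stay, make them thymidines, which can loop out and should give tens of times more product than adenines over six hours. Allow about 20 hours for that longer version. Check a small reaction by gel first, since yields vary with the tethered base.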